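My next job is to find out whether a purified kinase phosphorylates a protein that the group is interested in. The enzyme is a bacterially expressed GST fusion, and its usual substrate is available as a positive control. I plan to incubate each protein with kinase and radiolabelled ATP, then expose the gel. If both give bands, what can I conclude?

I could conclude only that this preparation labels both. Human GST-VRK1 radiolabels BAF, its established substrate, and free histone H3, yet removing GST leaves H3 labelling undetectable and BAF labelling unchanged. Whether other kinases do this isn't established, so I can't presume mine is exempt.

I'll cleave the GST or substitute a small tag, then run both enzyme forms on both proteins together, at equal molar concentrations and below signal saturation. Losing only the candidate band means it depends on the GST preparation. I'll credit the kinase if the GST-free form labels the candidate too.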